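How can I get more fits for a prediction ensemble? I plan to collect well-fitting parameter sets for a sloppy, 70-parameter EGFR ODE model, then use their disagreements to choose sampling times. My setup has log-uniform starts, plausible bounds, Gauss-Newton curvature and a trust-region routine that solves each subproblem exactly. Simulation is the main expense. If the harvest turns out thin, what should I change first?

Look at how much authority you are giving an approximation. Whenever you pick the very best move according to an imperfect predictor, you risk favouring moves whose benefits it exaggerates.

Your predictor is the Gauss-Newton quadratic. If steps keep delivering only a fraction of the promised decrease, the radius can sit unchanged while simulations pile up. The resulting small ensemble might miss alternative behaviours, and you would overlook informative sampling times.

I would change the subproblem solver first. Even with free linear algebra, solving it in full can give fewer successful starts per gradient evaluation than solving it in two dimensions, probably because more Hessian error gets into the step. Build an orthonormal basis from the scaled gradient and Newton direction, using SVD-based least squares for the latter, and minimize within that plane.

This doesn't hold in everyone's hands, so repeat the same starts both ways. Tally finishes within two negative log-likelihood units of the pooled best, both outright and per gradient evaluation. Also log how often actual decrease is 0.25 to 0.75 of predicted, which should reveal any stagnation of the radius. Go back to full solutions only if they show a clear advantage.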